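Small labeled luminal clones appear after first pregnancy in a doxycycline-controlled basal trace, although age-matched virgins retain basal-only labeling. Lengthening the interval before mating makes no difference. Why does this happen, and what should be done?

The likeliest cause is doxycycline-independent recombination during pregnancy. K14-rtTA/TetO-Cre can be strictly basal in virgins yet leak in luminal cells during pregnancy, though the mechanism is uncertain and the rate needs measuring in your colony. A brief burst of Cre marks a cell permanently, even if it later stains negative for K14, and alveolar growth then turns it into a clone. The lack of effect from a longer interval argues against lingering doxycycline, but leaves this leak untested. Virgins can't control for it because they never undergo the same stimulation.

Next is a small number of luminal cells labeled during the original pulse, too rare to notice until pregnancy expands them. The third possibility is a real basal contribution to the luminal lineage. Adult basal cells generally stay lineage restricted through pregnancy, although they can become multipotent after damage, so that interpretation needs the other two excluded.

The deciding experiment is to take mice of the full genotype through pregnancy without ever giving doxycycline. Run them beside pulsed parous mice and pulsed virgins, with about five per group, and harvest at matched times. Add a group collected a few days after the pulse, and, if available, parous TetO-Cre/reporter mice lacking rtTA. Keep untreated animals in separate cages with their own food, and use mice whose mothers were never dosed. Meanwhile, report the clones as probable leak.

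Similar clone frequencies in untreated parous mice establish leak, and clones without rtTA place it in TetO-Cre itself. The remedy is a tighter system, such as K5-CreERT2 or Acta2-CreERT2, induced several weeks before mating and given its own uninduced control. If luminal cells are already labeled just after the pulse, reduce the dose or duration and induce only after puberty. Use flow cytometry for that baseline, since a few sections will easily miss them.

Score clones per amount of epithelium in thick sections or cleared tissue, confirming K8 and reporter in the same cell, because myoepithelial processes wrap closely around luminal cells. Clones without labeled basal neighbors favor a luminal origin. An excess over untreated controls, with a clean baseline and reproduced with a second driver, would support real conversion. Check it by labeling nearly all luminal cells and looking for dilution after pregnancy, allowing for expansion of any that escaped labeling.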